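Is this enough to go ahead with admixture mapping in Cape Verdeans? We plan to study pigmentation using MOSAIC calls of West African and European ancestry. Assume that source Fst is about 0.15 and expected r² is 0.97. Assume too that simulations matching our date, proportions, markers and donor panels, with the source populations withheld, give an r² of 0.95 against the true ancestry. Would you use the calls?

Yes, on those assumptions I would.

The time to object is when someone trusts a real human MOSAIC fit simply because its sources are far apart. Across such fits, source Fst has next to no relationship with expected accuracy. Rst, which summarises how differently the donor panels relate to the two sources, is a somewhat better guide, and you would normally read it with expected r², remembering that the latter runs high.

Your case rests on more than divergence. The matched simulation scores the calls against known ancestry, using your markers and your donors. Because the sources are withheld, MOSAIC has to work through surrogates there, as it does in your cohort. That is the very check I would request for a doubtful fit, and a true r² of 0.95 passes it comfortably. The high expected r² in the real data agrees with it.

Describe the simulation in your methods, give its accuracy beside the usual fit summaries, and run the pigmentation mapping with the panels you have.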